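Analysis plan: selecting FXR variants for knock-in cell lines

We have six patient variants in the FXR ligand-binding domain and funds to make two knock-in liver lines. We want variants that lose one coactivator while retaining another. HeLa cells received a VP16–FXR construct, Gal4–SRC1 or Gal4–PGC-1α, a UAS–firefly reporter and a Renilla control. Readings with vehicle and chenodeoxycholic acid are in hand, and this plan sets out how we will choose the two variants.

Selection will wait until we know whether the assay needs cotransfected RXR, the dimer partner of FXR. Although Gal4 supplies the DNA binding, HeLa cells without added RXR can miss PGC-1α recruitment even with a potent agonist, and SRC1 recruitment with weaker bile acids. If wild type looks inactive, the existing readings cannot show what a variant has lost.

1. We will pilot wild type with each coactivator. Each well of a 96-well plate will receive 50 ng UAS–firefly, 5 ng VP16–FXR, 5 ng Gal4–coactivator and 1 ng Renilla plasmid, omitted if the Gal4 vector encodes it.
2. We will compare no added RXR with a titration around 5 ng of RXRα plasmid carrying neither Gal4 nor VP16. That dose is borrowed from transactivation assays. Empty vector will equalize total DNA.
3. At 24 hours after transfection, we will add vehicle, 10 μM obeticholic acid or 10 μM chenodeoxycholic acid, and read 24 hours later.
4. Fold change will be firefly/Renilla with ligand divided by firefly/Renilla with vehicle for the same mix. We will also examine baselines, which RXR could shift.
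5. We will adopt the lowest RXR dose giving clear, repeatable induction, and confirm that induction disappears when empty VP16 replaces VP16–FXR with RXR retained.
6. We will retest all six variants beside wild type at that dose. Any variant losing signal will also be tested as a VP16 fusion against Gal4–RXR to assess dimerization.

We will prioritize variants that retain dimerization and one coactivator response while reproducibly losing the other. These calls will describe recruitment in the presence of RXR, which may itself contact coactivators.

Support for adding RXR is limited to one cell line and two coactivator constructs, and no correction factor exists for our old readings. We will use them only if the pilot shows that our constructs work without it.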